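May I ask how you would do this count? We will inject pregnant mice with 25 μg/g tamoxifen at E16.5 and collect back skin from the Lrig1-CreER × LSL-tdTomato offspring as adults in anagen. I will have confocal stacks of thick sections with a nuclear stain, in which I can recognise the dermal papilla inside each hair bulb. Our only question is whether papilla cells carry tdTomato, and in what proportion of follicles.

Most people would find each papilla by its anatomy and look for red cells inside it, and that is the right approach here.

This cross causes trouble when someone expects the adult label to stay in the upper dermis. After efficient embryonic induction it also occupies the dermal sheath, reticular layer and occasional Sca1+ cells among the adipocytes, which undermines using deep dermis as a negative control or reading deep label as migration. You are asking only whether cells in an anatomically recognised structure carry label. Red cells elsewhere do not change that answer, so ordinary scoring will do.

1. Cut sections along the length of the follicles, so that the hair bulb and the papilla within it can be seen together. Use the same imaging settings for all animals.

2. Choose follicles with the red channel hidden. Take every follicle whose papilla lies fully within the stack, so that bright examples are not favoured.

3. Outline each papilla in the nuclear channel as the cluster of cells enclosed by the hair matrix. End the outline at the base of the bulb, leaving out the sheath that wraps around it.

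4. Turn on the red channel and step through the optical planes. Call a cell positive when the signal belongs to a nucleus inside your outline. Use individual planes, because a projection can superimpose neighbouring cells.

5. Record each papilla as positive if it contains at least one labelled cell, and take care to count each follicle only once.

6. For each mouse, divide the number of positive papillae by the number examined. Treat the mouse as the replicate when calculating the mean and spread.

7. Report those proportions, with a representative image, as the frequency of follicles whose papilla carries label.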